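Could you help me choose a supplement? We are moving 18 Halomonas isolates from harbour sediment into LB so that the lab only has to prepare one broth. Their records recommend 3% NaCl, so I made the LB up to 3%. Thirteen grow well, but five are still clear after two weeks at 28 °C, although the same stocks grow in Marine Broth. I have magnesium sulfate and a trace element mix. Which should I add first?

Try more NaCl before either. Halomonas often needs more salt in LB than in marine media, so failure at 3% does not establish a missing mineral. Inoculate the five into 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, without supplements. Expect this 8% medium to recover roughly three quarters of such failures, and use 2% as the fallback. Keep Marine Broth controls, allow 14 days from frozen stock, and confirm growth by subculturing in the same LB. Investigate supplements only for isolates that fail at all three levels.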